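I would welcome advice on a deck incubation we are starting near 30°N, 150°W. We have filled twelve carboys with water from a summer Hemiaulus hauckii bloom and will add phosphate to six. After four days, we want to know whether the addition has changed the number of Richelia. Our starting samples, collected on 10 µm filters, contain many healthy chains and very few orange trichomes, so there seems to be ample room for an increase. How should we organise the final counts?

Redo the baseline now, while you have living material. Those hosts may already be almost fully colonised, because their Richelia can be red like the plastids and undetectable against a filter. Orange counts could miss the population in both treatments.

For the starting water, and later for each carboy, filter a known volume to count hosts. Gently concentrate a separate portion on mesh and transfer live chains to seawater on a glass slide. Count cells from many chains, then crush them slightly and separate their contents. Using fluorescence optics that admit red, identify Richelia by its trichome and terminal heterocyst, noting colour and heterocyst number. A cell is empty only if its dispersed contents show none. Keep unreadable cells out of the denominator.

Calculate heterocysts per litre as host concentration × proportion positive × mean heterocysts per positive cell. Measure the ratios in every carboy, since treatment might alter them, and use carboys as your replicates.

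The cause of the red fluorescence is unresolved, so do not interpret a colour change as growth or nitrogen fixation.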